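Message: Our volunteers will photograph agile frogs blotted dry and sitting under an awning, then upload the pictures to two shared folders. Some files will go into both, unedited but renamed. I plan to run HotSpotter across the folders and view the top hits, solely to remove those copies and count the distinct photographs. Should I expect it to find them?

Reply: Matching software responds to glints and shadows as well as pigment, and your pictures will contain both. That causes trouble when an animal must be recognised in separate exposures, because lighting and posture change between them. For that job, frogs are best held underwater by the ankles in a standard pose.

You, however, are looking for the same exposure twice. Every shadow, highlight and folded leg will be identical in the copy and will only add to the agreement. The program may well miss two different pictures of one frog, but you would count those separately anyway. Expect the copies to come top, and carry on with your plan.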